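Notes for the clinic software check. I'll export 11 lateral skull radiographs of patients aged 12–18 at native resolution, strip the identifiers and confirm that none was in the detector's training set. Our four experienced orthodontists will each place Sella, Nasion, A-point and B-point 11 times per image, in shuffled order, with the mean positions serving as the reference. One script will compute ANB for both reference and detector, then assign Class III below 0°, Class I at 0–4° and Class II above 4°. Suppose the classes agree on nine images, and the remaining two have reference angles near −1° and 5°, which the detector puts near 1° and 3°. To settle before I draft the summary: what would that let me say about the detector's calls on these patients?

The first thing I'd ask is whether ANB and its cutoffs suit these patients. The convention grew out of standardised lateral cephalograms of orthodontic populations, including adolescents, and assumes a true lateral view with identifiable landmarks. Provided yours are ordinary cephalostat images, they fit. Growth, nasion position and jaw rotation affect how well ANB describes the jaws, but both sides of your comparison use the same image, formula and cutoffs, so those effects cannot explain a disagreement. Uniform magnification leaves angles unchanged.

The other question is whether the reference could be wrong in the two disputed cases, since A-point can be hard to place. Each reference would have to move about 1° to change class, and 2° to match the detector. A single tracing can be off by a degree, but averaging 44 placements should leave roughly half a degree or less, mostly from differences between your four orthodontists. Reference error is therefore an unlikely explanation for both, and each orthodontist's own mean will show whether they agree on the class.

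You could say that the detector matched the expert class in 9 of 11 unseen images (82%), and called one mild Class III and one mild Class II patient Class I, each through an ANB error of about 2°. Those are real misclassifications against your reference, and they justify clinician review of calls within about 2° of a cutoff. Report the angle differences for all eleven. Two cases don't establish a systematic pull towards Class I, and the sample leaves clinic-wide agreement uncertain, at roughly 50–95%.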